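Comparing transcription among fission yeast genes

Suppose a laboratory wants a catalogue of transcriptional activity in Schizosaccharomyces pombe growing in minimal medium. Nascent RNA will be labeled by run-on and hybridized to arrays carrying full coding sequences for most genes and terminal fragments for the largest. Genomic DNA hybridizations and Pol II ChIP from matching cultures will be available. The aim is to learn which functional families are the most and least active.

Gene families differ in length, and this matters when choosing a normalization. In Saccharomyces cerevisiae growing exponentially in YPD, radioactive run-on signal on macroarrays falls with ORF length more steeply than Pol II ChIP signal, which declines only slightly. Dividing by genomic DNA does not remove the difference, and neither does leveling the step between probe designs. Whether fission yeast behaves this way is unsettled, so the procedure includes a comparison of the two assays.

1. Divide each run-on value by the genomic DNA signal from the same array, and average the replicates.
2. Take log2 of the run-on and ChIP values. Convert each assay to z-scores by subtracting its mean and dividing by its standard deviation. Keep the run-on mean, m, and standard deviation, s.
3. Separate genes with full-length probes from those with terminal probes.
4. Within each class, plot both assays' uncorrected z-scores against ORF length. Fit a lowess curve to each, beginning with a 20% span, and call the curves R(L) for run-on and C(L) for ChIP. Curves that agree call for no correction.
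5. Where run-on falls more steeply, calculate z′ = z − [R(L) − C(L)] for each gene, using the curves for its own class. This is the essential step, since it removes the excess trend while preserving differences among genes of equal length.
6. Return to the original scale by calculating 2^(s × z′ + m).

The corrected trend follows ChIP by construction and inherits any length bias in it, so the resulting agreement is no evidence of accuracy. Should long genes hold a larger share of arrested polymerases, which only ChIP detects, the subtraction will overestimate their activity.

For this catalogue, draw the plots before ranking any family, and be prepared for a steeper run-on curve. On finding one, apply the subtraction and present the family rankings both with and without it.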